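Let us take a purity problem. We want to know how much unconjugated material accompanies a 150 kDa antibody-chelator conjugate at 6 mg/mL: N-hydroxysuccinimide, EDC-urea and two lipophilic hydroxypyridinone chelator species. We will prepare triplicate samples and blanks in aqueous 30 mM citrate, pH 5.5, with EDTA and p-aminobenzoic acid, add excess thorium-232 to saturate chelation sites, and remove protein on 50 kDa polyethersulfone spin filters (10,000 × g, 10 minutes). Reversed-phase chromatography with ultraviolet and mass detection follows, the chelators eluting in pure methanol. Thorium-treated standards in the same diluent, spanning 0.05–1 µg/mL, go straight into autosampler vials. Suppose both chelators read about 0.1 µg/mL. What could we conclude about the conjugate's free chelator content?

A spin filter retains antibody by size, but small molecules reach the filtrate only if they also stay off its surfaces. Polyethersulfone is an aromatic polymer with a large internal pore area, and it can adsorb lipophilic compounds from water. Our chelators need pure methanol to leave a reversed-phase column, yet we are filtering them in buffer with no organic solvent.

Could the loss be too small to matter? At 0.1 µg/mL, a sample of roughly 0.5 mL contains only 50 ng of each chelator, so adsorbing a few tens of nanograms would change the result substantially. We cannot count on saturating the membrane at these levels. Our standards bypass the filter and therefore cannot correct for the loss, while triplicates could all lose the same fraction and blanks would still look clean.

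We can conclude only that the filtrate contains about 0.1 µg/mL of each chelator. That is a lower bound for the conjugate solution, whose true content could be several times higher. The much more polar N-hydroxysuccinimide and EDC-urea are less at risk, so good recovery of those would not reassure us.

Before reporting a purity figure, we should compare filtered and unfiltered thorium-treated standards across the range, and carry chelator-spiked conjugate through the whole procedure. If recovery is poor, we can try regenerated cellulose filters or precipitate the protein with organic solvent, confirming spike recovery again with the new preparation.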